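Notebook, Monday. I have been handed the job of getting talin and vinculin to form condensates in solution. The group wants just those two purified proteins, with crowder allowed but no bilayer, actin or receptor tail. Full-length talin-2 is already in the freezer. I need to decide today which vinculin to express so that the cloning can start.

Nothing in this tube will open talin for me, so vinculin must do the work. I would normally reach for N773A/E775A, but that loosens one head–tail contact and leaves the second holding. Could D1 alone avoid the problem? No, it gives no droplets, probably because it cannot link talin dimers. I therefore need full-length vinculin with both contacts broken, and will clone N773A/E775A plus K944Q/R945Q/K1061Q. Fewer changes might work, but these five suffice. I will use low salt with crowder, where that is established, and run the double mutant alongside.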